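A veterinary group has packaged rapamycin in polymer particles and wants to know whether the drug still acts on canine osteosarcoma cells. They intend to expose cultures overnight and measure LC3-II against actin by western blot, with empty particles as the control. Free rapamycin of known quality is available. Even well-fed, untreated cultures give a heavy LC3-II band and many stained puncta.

The band measures a pool with an inlet and an outlet. Writing its size as L, formation as F and the clearance constant as k gives dL/dt = F − kL, so L approaches F/k.

Suppose, for illustration, that delivered drug doubles F and triples k. Throughput doubles, yet the band shrinks to two thirds. Demanding a stronger band would condemn working particles. The heavy baseline may reflect high flux, which makes this worth checking, although the evidence comes from one renal carcinoma line at a high dose and may not extend to dog cells.

Since the equation allows either direction, measure it first with free rapamycin at the intended dose and time. Set the expected treated-to-control range from at least three independent runs.

Next, close the outlet. Test empty and loaded particles with and without chloroquine, monitoring viability. A fall caused by clearance should disappear under blockade. With k near zero, accumulation tracks F, so more LC3-II with loaded than with empty particles indicates increased formation. Accept delivery when the response matches the reference and phospho-S6 is lost without chloroquine.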